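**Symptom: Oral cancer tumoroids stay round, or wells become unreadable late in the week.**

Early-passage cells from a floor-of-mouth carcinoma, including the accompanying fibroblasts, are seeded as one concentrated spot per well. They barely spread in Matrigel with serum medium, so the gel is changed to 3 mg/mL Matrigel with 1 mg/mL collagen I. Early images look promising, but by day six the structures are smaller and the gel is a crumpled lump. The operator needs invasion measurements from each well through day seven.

**Cause:** Collagen activates the fibroblasts, which haul on its fibres and can destroy the gel in roughly five days. The falling area therefore cannot be read as reduced growth. Diluting the collagen is unreliable, since even 0.375 mg/mL is not established as safe.

**Remedy:** Remove the collagen entirely and supply the stimulus for invasion in the medium.

1. Culture cancer-associated fibroblasts, ideally myofibroblastic and near passage four, in DMEM/F12 with 10% fetal bovine serum until 80–90% confluent.
2. Harvest the medium, spin it, pass it through a 0.22 µm filter and freeze a pooled batch at −80°C.
3. Combine it with an equal volume of complete Endothelial Cell Growth Medium 2, which provides EGF, FGF2, IGF1 and VEGF. Do not substitute DMEM with 2.5% serum, which fails to sustain fibroblasts.
4. Coat each well of a 96-well imaging plate with 30 µL of pure 4 mg/mL Matrigel and let it set for two hours.
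5. Add another 10 µL and, while it is still liquid, inject 5,000 cells in 5 µL into the middle. Scattered cells form small, slow structures. If embedding is not required, spot on the surface for faster growth.
6. Feed with the mixture. Renewal every two to three days is sensible, though untested.
7. Record area and complexity, which is perimeter²/(4π × area). A circle scores one, and irregular outlines score higher.

**Confirming the fix:** Support for this recipe is narrow and largely qualitative. Carry untreated wells from each isolate to the last day, looking for retraction from day five and for fibroblasts spreading on the plate bottom. Stain for E-cadherin and vimentin to verify that tumour cells and fibroblasts both remain. Cells carrying both markers suggest partial epithelial–mesenchymal transition and should be left out of the fibroblast count.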